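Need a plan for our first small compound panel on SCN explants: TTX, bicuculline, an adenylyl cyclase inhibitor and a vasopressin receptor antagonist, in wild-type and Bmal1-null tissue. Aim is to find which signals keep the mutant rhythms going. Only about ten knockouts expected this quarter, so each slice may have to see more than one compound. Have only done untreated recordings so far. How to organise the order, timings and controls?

I'd give each slice two compounds, with recovery between them. Ten knockouts then give five slices per compound, enough to spot large effects. Pilot doses and washout in wild types first.

Start with 1 µM TTX, 20 to 50 µM bicuculline, 2.5 µM MDL-12,330A for the cyclase, and SR49059 plus SSR149415 at about 1 to 10 µM each to cover V1a and V1b. Gabazine at 10 µM is a cleaner GABA-A blocker, as quaternary bicuculline salts also block SK channels.

Record six days each of baseline, first drug, washout, second drug and final washout, since mutant rhythms are irregular and need long windows. Balance pairings and order, except that the cyclase inhibitor should always go last. After MDL-12,330A, Bmal1-null slices often stay arrhythmic until a second washout, even when wild types recover at once. The cause is unknown and extra rinses may not substitute, so follow its six-day washout with another transfer to fresh medium, controls included, and record a further week. Only proceed to a second compound when the rhythm has returned.

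Medium changes can themselves restart rhythms, so begin every stage with an identical change, including three warm rinses, matched DMSO at 0.1% or less, and 100 µM luciferin. Run vehicle-only wild types throughout, and give one or two knockouts the same sham sequence if you can spare them.

Compare each slice with its own baseline and recovery, using spectral power and peak intervals, and track mean brightness to flag toxicity. If recovery is still unreliable after a second washout, drop to one compound per slice and prioritise TTX and the cyclase inhibitor.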